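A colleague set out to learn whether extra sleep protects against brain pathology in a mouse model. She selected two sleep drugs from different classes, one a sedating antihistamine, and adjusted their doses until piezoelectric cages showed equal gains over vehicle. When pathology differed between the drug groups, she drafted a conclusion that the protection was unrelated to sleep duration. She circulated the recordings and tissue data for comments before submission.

The conclusion requires the groups to have slept equally long, and these recordings cannot establish that. Piezo scoring relies on stillness and regular breathing, both of which can occur in sedated wakefulness. Because the error varies by drug, it survives vehicle subtraction and larger groups.

Even a modest error matters. With a true sleep fraction S, measured sleep is sensitivity × S + (1 − specificity) × (1 − S). If a mouse is awake half the day, losing eight percentage points of specificity creates about an hour of false sleep, which could be the entire apparent gain.

She should check the match in four steps.

1. Record EEG/EMG, ideally with simultaneous piezo, in a subset given vehicle and each drug at the original doses and time of day. A crossover needs washouts and a balanced order.
2. Score hourly wake, NREM and REM, and summarize each lighting phase. Extra piezo sleep in the active phase hints at sedation, although similar profiles are no guarantee.
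3. Find the bias, piezo minus EEG sleep, for every treatment and phase. Subtract (drug bias − vehicle bias) from the piezo gain to obtain the true gain.
4. Compare one drug against the other on EEG total and NREM sleep. Accept the match only if the confidence intervals rule out differences that are substantial beside the gain. Otherwise, use EEG to choose new doses.

She cannot borrow a correction factor, because the evidence for this bias is narrow and its size may change with dose and model.

For now, her draft should say that pathology differed despite similar piezo estimates, and that more true sleep, altered architecture and sleep-independent actions all remain possible. If EEG confirms the match at her original doses, she can argue that duration alone is insufficient, while acknowledging that depth may differ. The cages remain useful for screening.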